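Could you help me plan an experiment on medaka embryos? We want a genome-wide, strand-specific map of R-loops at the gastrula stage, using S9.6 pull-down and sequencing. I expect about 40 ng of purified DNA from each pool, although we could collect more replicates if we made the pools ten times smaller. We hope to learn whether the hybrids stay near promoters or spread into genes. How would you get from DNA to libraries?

Build the preparation around mung bean nuclease, and keep the larger pools. The low-input version below works on DNA from zebrafish muscle, sperm and early embryos, so it is the place to start for medaka.

The enzyme matters most. A conventional restriction digest puts most peak edges at restriction sites, which could make a promoter hybrid seem to run into the gene. Mung bean digestion with sonication removes much of that bias. S1 nuclease looks like an equivalent reagent, but in overnight digests of Arabidopsis DNA at the same dose, it matches restriction-based maps far less well than mung bean nuclease and enriches known peaks more weakly. Don't swap it in.

1. Purify genomic DNA from each pool, and collect extra material for a control.
2. Digest with mung bean nuclease (TaKaRa) at 5 U per 100 µl for two hours at 37 °C.
3. Purify with phenol-chloroform and sonicate to about 250 bp.
4. Attach the first library adapter before immunoprecipitation.
5. Immunoprecipitate with S9.6, carrying an RNase H-pretreated control alongside.
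6. Perform the extension on the beads, finish the single-stranded DNA library, and sequence.
7. Call peaks separately on each strand and compare their spans with promoters and gene bodies. Read the edges as approximate, since they aren't proven to mark hybrid junctions to the nucleotide.

Your 40 ng is close to the 37 ng, or 10,000 cell equivalents, that closely reproduces a full-input map in zebrafish. At a tenth of that amount of zebrafish DNA, expect to lose about a third of the peaks, which is a high price for smaller pools.

Take one 40 ng pool and its control through first. Once you see strand-specific peaks that disappear with RNase H, process the remaining pools at that size.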